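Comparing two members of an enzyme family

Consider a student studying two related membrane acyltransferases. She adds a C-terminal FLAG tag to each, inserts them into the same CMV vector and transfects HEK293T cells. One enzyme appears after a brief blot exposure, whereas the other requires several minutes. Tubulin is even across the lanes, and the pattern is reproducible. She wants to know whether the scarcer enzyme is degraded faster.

Degradation experiments should wait until the difference has survived a change of vector. Expression reflects the pairing of a coding sequence with its backbone, so holding the backbone constant does not remove its effect. Proteins that look very unequal in one vector can reach similar levels in another. Replication and loading controls leave this possibility untested.

The essential control is to express both enzymes from a second vector whose 5′ untranslated region differs, retaining the original tags and Kozak sequences. The four constructs are transfected side by side, each from at least two plasmid preparations. A dilution series establishes the quantifiable range, and FLAG intensity is divided by tubulin intensity. The ratio R = scarce enzyme / plentiful enzyme is then compared between vectors over independent experiments.

A change in R demonstrates vector dependence, and a value close to one argues against inherently poor expression. A lasting gap supports proceeding to mRNA and turnover measurements. Because the phenomenon is only thinly documented and its cause unresolved, each pair must be tested directly.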